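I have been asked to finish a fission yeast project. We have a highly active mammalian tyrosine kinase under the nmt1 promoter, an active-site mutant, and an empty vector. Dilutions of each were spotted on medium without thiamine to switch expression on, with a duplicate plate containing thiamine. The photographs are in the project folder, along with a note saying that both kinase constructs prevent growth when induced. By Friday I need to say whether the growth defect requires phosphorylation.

My first impulse is to write that activity is dispensable, but that assumes the mutant has none. If it keeps a trace, full induction could supply enough protein to stop growth anyway. Two blank rows cannot show me a difference in potency.

Thiamine does not silence nmt1 completely, and each kinase molecule acts many times. The duplicate plate is therefore my low-expression experiment, and I should open that photograph first. If the mutant keeps up with the vector while the wild type lags, I have support for catalytic dependence, and I must not write it off as bad pipetting. If all three grow, I need an intermediate expression level before answering. If both kinases inhibit growth even there, I need a weaker promoter.

That plate cannot also vouch for loading, so I will repeat with fresh, independent transformants kept in thiamine and matched by optical density. I will blot for the mutant too. Residual activity is still only my guess. A second active-site substitution that restores induced growth at similar protein levels would back it up.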